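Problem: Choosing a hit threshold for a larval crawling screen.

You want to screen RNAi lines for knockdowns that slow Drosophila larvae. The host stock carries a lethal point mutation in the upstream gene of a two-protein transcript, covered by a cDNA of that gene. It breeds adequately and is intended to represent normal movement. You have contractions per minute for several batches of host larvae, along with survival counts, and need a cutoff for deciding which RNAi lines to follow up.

Set the cutoff using a host rescued with both coding sequences intact, unless you have measured normal downstream protein in your mutant. A point mutation can reduce both products of a message through RNA stability or translation, even when the second reading frame is untouched. Replacing one product may then restore survival while leaving larvae slow. A cutoff derived from them treats impairment as normal, and real hits may be missed.

1. Rebuild the host with a fragment containing both genes in their natural arrangement. This matters more than the choice of statistic. Save single-gene and catalytically dead versions for assigning phenotypes to each protein.
2. Use a promoter already shown to rescue. Switching to the native one requires its own validation.
3. Run replicated westerns for the downstream protein on wild type, unrescued mutants and both hosts, sampling before the mutants die. Calculate (sample signal / sample loading control) / (wild-type signal / wild-type loading control). A low value in the mutant and old host that returns to about 1 in the new host shows that the allele affects both genes.
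4. Compare contraction rates with background-matched wild type, and look for other phenotypes of downstream protein loss. Count all emerging adults, including deformed ones, before excluding any.
5. Compare wild-type animals carrying zero, one and two copies of the construct, with insertion-site controls. This tests for harm from excess protein without disabling a gene that the host may need.
6. Once the host passes, measure it with the driver and a control RNAi across several batches. Derive the cutoff from that distribution and retest candidate hits.

The support for this precaution is limited to one allele at one locus, and the mechanism is unknown, so let step 3 decide your case. Keep the old host if the partner proves unaffected or if you deliberately want a partly deficient background.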